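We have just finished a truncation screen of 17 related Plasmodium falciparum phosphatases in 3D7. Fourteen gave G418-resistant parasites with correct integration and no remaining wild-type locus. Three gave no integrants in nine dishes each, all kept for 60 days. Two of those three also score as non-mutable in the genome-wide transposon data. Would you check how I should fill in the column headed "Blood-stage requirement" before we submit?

Enter "Undetermined (no integrants recovered)" for all three. Nine dishes make bad luck unlikely, but they all share one construct and one locus. Expect something like one dispensable gene in six to resist this procedure, which would be about three of your 17. The figure is uncertain, so compare it with your success on targets known to be dispensable. If these phosphatases overlap in function, most of your failures may be nonessential.

Give the transposon scores their own column, because genes predicted essential that way can prove removable.

Check whether anyone has a verified knockout. Otherwise, flank each catalytic region with loxP sites in a DiCre line and induce excision. Confirm it by PCR, and by protein loss if detectable, then follow about four cycles beside mock-treated controls. Write "Essential" only if proliferation stops, preferably in independent clones. If you submit first, count none of the three as essential.

The other fourteen are "Dispensable in vitro (verified disruption)" for asexual growth under your conditions. Report their growth rates separately.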